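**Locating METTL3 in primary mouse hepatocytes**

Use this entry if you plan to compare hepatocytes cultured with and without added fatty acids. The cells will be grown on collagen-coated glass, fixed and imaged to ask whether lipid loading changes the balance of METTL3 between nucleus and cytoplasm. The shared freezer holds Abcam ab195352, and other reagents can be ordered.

1. **Begin with Proteintech 15073-1-AP at 1:100.** In cultured human lines it stains METTL3 in both compartments, whereas ab195352 shows the nucleus and misses most of the cytoplasmic protein, despite being specific by knockdown. Whether primary mouse cells share that failure is unproven, so the freezer stock cannot be presumed safe.
2. **Stain METTL3-depleted hepatocytes alongside controls.** These cells autofluoresce, and a cytoplasmic glow counts only if depletion lowers it.
3. **Blot nuclear and cytoplasmic fractions from both culture conditions.** This tests the distribution without relying on staining. Include a nuclear marker to exclude leakage. The Abcam antibody is an option here because its blind spot does not apply to westerns.
4. **Compare any dark cytoplasm with its blot.** An obvious METTL3 band in a clean fraction means the images are incomplete.
5. **Where delivery is feasible, express Myc-tagged METTL3 and stain the tag.** Anti-Myc supplies independent evidence of location.
6. **Report the distribution seen with 15073-1-AP once the fractions support it.**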